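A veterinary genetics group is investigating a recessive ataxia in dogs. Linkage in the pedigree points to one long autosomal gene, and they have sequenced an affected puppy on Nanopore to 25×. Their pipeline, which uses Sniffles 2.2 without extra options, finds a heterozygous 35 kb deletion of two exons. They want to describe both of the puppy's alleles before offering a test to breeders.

Reads sample each chromosome copy about equally. If two copies yield depth D, then c copies yield d = cD/2, so c = 2d/D. Heterozygous deletions, duplications and triplications therefore give d/D near 0.5, 1.5 and 2.

Sniffles keeps deletions exceeding 50 kb only when central depth is below roughly 0.66 of flanking depth. At 25×, that means 16.5 against an expected 12.5, a margin of just four reads. The 35 kb deletion escapes this test, whereas a longer partner could fail it. One call thus leaves the genotype open.

Averaging suppresses noise, so plot c across the gene and a few flanking megabases, widening bins until normal regions settle near two. Next, widen the caller's margin with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, accepting additions only where junctions and depth steps agree. Deletions can return, but large gains may stay uncalled even after realignment, so read those from c. Phase any pair by reads or optical mapping before assigning alleles.

Support comes from only a few human lines, so check performance on known canine variants.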